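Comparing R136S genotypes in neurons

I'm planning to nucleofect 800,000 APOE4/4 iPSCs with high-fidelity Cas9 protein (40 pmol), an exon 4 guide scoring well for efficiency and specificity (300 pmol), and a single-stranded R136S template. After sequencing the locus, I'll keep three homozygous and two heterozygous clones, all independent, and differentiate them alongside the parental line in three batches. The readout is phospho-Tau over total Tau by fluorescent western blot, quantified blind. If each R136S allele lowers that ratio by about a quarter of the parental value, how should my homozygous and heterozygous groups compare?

Cas9 could cut elsewhere and leave a mutation that changes Tau phosphorylation. To mimic your predicted result, though, such mutations would have to recur across independent clones and track with R136S dosage. With a specific guide and a brief pulse of high-fidelity protein, that is very unlikely. A stray mutation would more plausibly produce one discordant clone.

At APOE itself, a deletion that removes a primer site can make a clone with one edited allele read as homozygous. This happens often enough to justify checking copy number when you genotype, but it would probably have to affect two of your three homozygous clones to obscure the overall pattern.

On your assumption, with the parental ratio set to 1 in each batch, expect about 0.75 in the heterozygous clones and 0.50 in the homozygous clones. The homozygous group should therefore sit at about two thirds of the heterozygous value, or a third lower. Individual clones and batches may overlap between neighbouring genotypes, so homozygous versus parental will be the clearest contrast, but the group means should fall in two roughly equal steps.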